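The blue colour that marks senescent cells is made by an enzyme in their lysosomes. Brief exposure to bafilomycin can almost erase the stain, probably by lastingly disrupting that enzyme, while the cells otherwise still look senescent.

Calcein, used to judge drug export from gut organoids, glows only after enzymes process it. Microbial colonisation possibly increases that processing, making export look weak. Both treatments seem to alter the means of observation.

Exercise.

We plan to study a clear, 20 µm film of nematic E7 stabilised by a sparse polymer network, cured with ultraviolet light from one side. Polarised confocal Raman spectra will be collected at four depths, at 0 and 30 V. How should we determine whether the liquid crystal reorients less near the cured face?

Solution. Our treatment also touches the means of observation, so a changed signal has two possible sources. Where the biologists rely on enzymes, we rely on a focus, and switching changes the refractive index that shapes it. As in 5CB, depth-dependent light loss could inflate some off/on ratios, inventing or hiding a gradient of polymer restraint.

Rather than replace the readout, normalise it to a polarisation-insensitive band of the liquid crystal. Look first near 625 cm⁻¹, which works in 5CB. Confirm that the candidate stays constant under polarisation rotation in uniformly aligned, untwisted E7, and that no polymer band overlaps it. Divide the ring-stretch intensity by this reference in each spectrum, and compare the resulting off/on ratios across depths.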